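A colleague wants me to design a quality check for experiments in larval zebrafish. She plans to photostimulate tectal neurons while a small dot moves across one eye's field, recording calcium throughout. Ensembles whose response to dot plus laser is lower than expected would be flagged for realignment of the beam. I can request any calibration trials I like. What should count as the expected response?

A low combined response needn't mean that the beam missed. In layer 2/3 of mouse barrel cortex, successfully activated targets that are untuned or prefer the ipsilateral whiskers average some 0.1 ΔF/F beneath their summed light and touch responses. Contralateral-preferring targets meet the sum. If the tectum does likewise, a simple sum would flag good ensembles that ignore the dot, while a universal allowance could pass poorly aimed ensembles that respond well to it. The effect is unproven in fish, so the mouse figure stays out of my code.

I'll request a few sessions with alignment freshly verified, shuffling laser alone, dot alone, both and blanks, at her usual power and a reduced one. Using separate dot trials, I'll sort light-activated targets into strongly and weakly dot-driven groups. Each group's allowance is its laser mean plus its dot mean minus its combined mean. Untargeted cells stay out of the score, as they may be suppressed even with perfect aim.

If only the weakly driven group needs an allowance, I'll subtract it there and hold the strongly driven group to the full sum. If both need the same amount, I'll use one shared allowance.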